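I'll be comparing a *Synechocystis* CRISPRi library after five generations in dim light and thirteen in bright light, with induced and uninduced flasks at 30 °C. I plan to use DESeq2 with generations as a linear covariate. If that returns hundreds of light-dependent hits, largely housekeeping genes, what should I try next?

Look at what your model isn't allowed to learn: the shape of the response. A shape chosen in advance bends the other estimates around itself. Memory researchers meet this when they preset how many spots in a picture attract remembered positions, and the fit misplaces the spots to cover regions it cannot represent.

You have preset a straight line, so curvature can surface as a light effect. Levelling off would make housekeeping genes seem costlier in dim light, while slow knockdown would implicate bright light.

Fold changes can scale nonlinearly, and neither a linear covariate nor division reliably copes. Plot bright against dim log2 fold changes. Unless you see a straight line of slope 2.6, estimate strain doublings as generations plus log2 fold change, align them across induced samples by cyclic LOESS, and rebuild counts before retesting. If the corrected slope is near one, replace generations with an induction indicator to avoid correcting twice. Since alignment can also remove real global light effects, check key strains' growth individually.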